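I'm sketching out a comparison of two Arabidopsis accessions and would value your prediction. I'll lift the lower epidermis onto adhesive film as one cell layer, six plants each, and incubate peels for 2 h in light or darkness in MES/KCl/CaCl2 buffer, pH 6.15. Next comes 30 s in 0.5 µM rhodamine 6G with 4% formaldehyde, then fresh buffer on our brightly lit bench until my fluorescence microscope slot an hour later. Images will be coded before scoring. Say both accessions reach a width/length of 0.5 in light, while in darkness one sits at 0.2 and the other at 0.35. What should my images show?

Let's follow the pore shape from peel to image. We leave the mesophyll behind, and two hours of light or darkness set the aperture through guard cell turgor. Next comes the dip, followed by an hour in bright light. Could dark-treated guard cells survive and reopen, pulling both accessions towards 0.5?

Thirty seconds would not fully crosslink a tissue, but we have one exposed cell layer in about 1.3 M formaldehyde. This small molecule crosses membranes readily and diffuses a cell's depth in roughly a second or less. Reopening needs sustained ATP production, proton pumping and ion uptake, so we only need to disable that machinery, which takes much less than complete fixation. To erase the difference, the cells would have to keep working almost normally after that dose, which is unlikely.

Could the open pores instead sag as solutes leak into the fresh buffer? Some drift is possible, but formaldehyde already bound keeps crosslinking and the film supports the epidermis, so we would expect it to be small beside gaps of 0.15 to 0.3. The dye then outlines the pores, and uniform shrinkage cancels in width/length.

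We should therefore see about 0.5 for both accessions after light, and about 0.2 and 0.35 after darkness, with the second accession visibly less closed.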